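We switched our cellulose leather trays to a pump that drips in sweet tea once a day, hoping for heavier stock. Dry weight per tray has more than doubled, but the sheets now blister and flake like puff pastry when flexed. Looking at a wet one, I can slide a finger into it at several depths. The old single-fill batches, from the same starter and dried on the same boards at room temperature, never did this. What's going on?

You're most likely growing a stack of thin sheets. The bacteria make cellulose where liquid meets air, so whenever the daily dose submerges the floating mat, they start a new skin above it. That skin is tied to the old one by very few fibres. The extra food gives you more weight, but the weak joins open when the sheet is dried and flexed. Since the gaps are already there when wet, changing the drying won't cure it.

Even small doses can sink a mat, so anchor it. Fix stainless steel mesh level at the starting liquid surface, let the first skin grow into it, then drip on about 1 mm daily (1 L per square metre), less if it keeps pooling. Use openings near 1 mm, since much finer mesh doesn't grip and coarser mesh keeps more cellulose when you peel. A tea culture may behave differently from a pure strain, so try one tray first.

Alternatively, skip the mesh and move the outlet below the mat, fixing the tube in a corner before the culture starts. Pump slowly and leave room for the mat to rise, freeing the edges if they stick so that tea doesn't spill over the top. Misting several times a day, totalling 300 to 500 mL per square metre, is another option, though it may still layer without mesh.

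Trapped gas may be contributing, because regular sugar keeps the yeast producing carbon dioxide. Cut through a wet sheet to check. Flat layers running right across point to flooding, while rounded pockets and a beery smell point to gas. For gas, reduce the sugar in the feed to around 50 g/L, keep the trays near 25°C, and ease bubbles out to the edge without sinking the mat.

For the next run, compare a mesh tray, a tray fed from below, a misted tray and a single-fill tray, giving all fed trays the same total sugar. After ten to fourteen days, try peeling a wet strip from each, then dry and fold it. Feeding from below may give up some weight, but more of it should be usable.

If the fed trays still split, go back to a single fill, 5 to 8 cm deep, and grow it longer. Your flaky stock is worth keeping too: peel it apart, glue it with flexible PVA and press it dry. Working in a little glycerol afterwards helps keep it supple.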